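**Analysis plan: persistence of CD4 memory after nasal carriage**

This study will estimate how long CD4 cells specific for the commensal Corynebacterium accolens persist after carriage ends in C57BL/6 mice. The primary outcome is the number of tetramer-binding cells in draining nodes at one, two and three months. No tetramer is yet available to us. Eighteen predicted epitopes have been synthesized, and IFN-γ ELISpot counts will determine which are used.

The usual screen primes with bacteria and recalls with peptides, but it can miss usable epitopes, probably because each receives little of the total response. We will instead expand specific cells by peptide priming and test processing by bacterial recall.

**Data collection.** Mice will receive nine-peptide pools subcutaneously (100 µg each, with 25 µg LPS in incomplete Freund's adjuvant) or adjuvant alone. Day 12 CD4 cells, plated with irradiated naive splenocytes, will be stimulated separately with subpools of three, titrated whole killed bacteria, no antigen, irrelevant peptide and ConA. Promising subpools will be resolved in new mice.

**Selection.** Net spots equal stimulated minus no-antigen spots. Net peptide and net bacterial counts must both exceed their adjuvant-only counterparts. Peptide response size will not determine rank.

**Validation.** Because the screen has support from only one species and uses cultured bacteria, two tetramers will be checked after nasal colonization. The memory time course will begin only if magnetic enrichment recovers more CD44-high CD4 binders than from sham mice, with minimal CD8 binding.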